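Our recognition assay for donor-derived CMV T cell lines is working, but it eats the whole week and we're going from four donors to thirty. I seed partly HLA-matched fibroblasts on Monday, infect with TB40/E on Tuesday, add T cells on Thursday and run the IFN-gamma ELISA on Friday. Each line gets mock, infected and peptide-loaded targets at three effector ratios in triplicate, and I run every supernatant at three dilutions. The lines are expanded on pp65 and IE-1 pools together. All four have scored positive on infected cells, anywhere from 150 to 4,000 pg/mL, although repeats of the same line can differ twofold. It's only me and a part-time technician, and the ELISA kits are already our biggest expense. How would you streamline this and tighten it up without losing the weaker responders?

Cut the ELISA dilutions and effector ratios first, which takes you from 81 wells per line to nine.

- Keep all three targets in triplicate, at the ratio that best separated your weakest line from mock.
- Read one dilution that keeps 150 pg/mL comfortably on the curve, freezing the remainder for off-scale reruns.
- Run six to eight lines weekly and batch the supernatants, coating your own plates with a much cheaper antibody pair.
- Reduce drift with one virus stock, banked fibroblasts, T cells thawed and rested overnight, and a reference line in every run.

Check the reduced design against your existing data and fix a cutoff, such as twice mock and above the quantification limit. Repeat borderline lines at a higher ratio with pp65 and IE-1 separately, and try better-matched fibroblasts before calling any negative. TB40 can suppress A2-restricted pp65 presentation by 48 hours, though this varies between labs, so retest A2 lines that respond only to peptide by adding them at infection and reading supernatants undiluted.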